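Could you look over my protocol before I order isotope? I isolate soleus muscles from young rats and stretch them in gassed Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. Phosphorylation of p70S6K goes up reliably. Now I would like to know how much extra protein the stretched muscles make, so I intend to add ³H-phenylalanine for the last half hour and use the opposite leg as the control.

The change I would make first is to bathe the muscles in high-glucose DMEM. Mouse extensor digitorum longus kept in your buffer can show that same phosphorylation while synthesis fails to rise measurably, whereas DMEM allows both to increase. Your blots therefore cannot vouch for the bath. The evidence is limited and may not transfer to rat soleus, so begin with a few animals.

Equilibrate each pair for 30 minutes at 37 °C under 95% O₂/5% CO₂, finding optimal length for your own preparation. Stretch one side, taking intermittent 15% stretch for 90 minutes as a starting point, and renew the DMEM half-hourly. During the closing 30 minutes, supply 2.7 mM total phenylalanine with 10 µCi/mL tracer, and keep some medium for counting.

Precipitate the protein in 10% trichloroacetic acid and wash it at least five times. Divide its cpm/mg by the medium's cpm/nmol and then by 0.5 hours.

Scale up once incorporation itself responds, and redo your signaling controls in DMEM. If only the blot responds, revisit the medium before using more rats.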